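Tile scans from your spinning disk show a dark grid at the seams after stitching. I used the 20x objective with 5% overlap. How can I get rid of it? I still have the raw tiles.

That grid is almost certainly uneven illumination. Spinning disks are dimmer toward the edges of the field, and 5% overlap leaves too little room to blend that away. Flat-field correcting the raw tiles and restitching should fix it without reimaging.

1. Get a flat-field reference for each channel. Image a uniform fluorescent slide or a thin layer of concentrated dye with the same 20x objective, filters, binning and camera crop. Take the median of about 20 positions, well below saturation. Also average about 20 dark frames with the lasers off.

2. Correct the tiles. Subtract the dark image from both the tiles and the reference, divide the reference by its own mean, then divide each tile by that result. Work in 32-bit and keep the originals.

3. If you can't get back on the microscope, use the BaSiC plugin in Fiji to estimate the shading from the tiles themselves. Run each channel separately on as many tiles as possible, ideally 50 or more, pooling scans with identical settings. Check that the estimated flat field is smooth and shows no anatomy.

4. Restitch with Grid/Collection Stitching or BigStitcher using linear blending. With only 5% overlap, registration may struggle, so start from the stage coordinates.

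Try a 3 by 3 patch first. If the grid turns bright or only partly disappears, check the dark subtraction and that the reference matches your settings. If the dark strips appear only on the side of each tile that overlaps a previously imaged one, that's bleaching, which needs lower laser power or shorter exposures. Perfectly black lines are gaps from a wrong pixel size or overlap value in the stitcher.

For your next scan, use 10 to 15% overlap, crop to the central 70 to 80% of the field if the falloff is steep, and collect references in the same session. Measure intensities only on corrected data, because blending alone hides the seams but leaves the bias.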